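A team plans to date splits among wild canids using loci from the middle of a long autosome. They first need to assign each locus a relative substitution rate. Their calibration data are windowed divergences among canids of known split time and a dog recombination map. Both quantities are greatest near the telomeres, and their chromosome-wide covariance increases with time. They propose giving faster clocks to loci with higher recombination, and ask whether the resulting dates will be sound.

**Question 1. Why might the proposed clocks be wrong?**

The calibration includes the ends, whereas the dating loci are central. Rapidly diverging, highly recombining ends can make the overall trend positive even when interior rates decrease with recombination, as they might under more efficient purifying selection.

**Question 2. What should the team calculate before assigning rates?**

They should find each pair's divergence–recombination covariance within the middle half, confirm its sign at neighboring cutoffs, and fit a line against split time. Halving the slope estimates the covariance of substitution rate with recombination in the relevant region. Evidence for a reversal is inconsistent between labs, so they must check their own slope, resampling the same blocks across pairs.

**Question 3. If that covariance is negative and falling, what happens to the dates?**

The proposed adjustment runs backwards. Time is approximately (divergence − ancestral diversity)/(2 × rate). Highly recombining loci would receive rates that are too fast and give dates that are too young, while rarely recombining loci would give dates that are too old. The team should calibrate on interior windows.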